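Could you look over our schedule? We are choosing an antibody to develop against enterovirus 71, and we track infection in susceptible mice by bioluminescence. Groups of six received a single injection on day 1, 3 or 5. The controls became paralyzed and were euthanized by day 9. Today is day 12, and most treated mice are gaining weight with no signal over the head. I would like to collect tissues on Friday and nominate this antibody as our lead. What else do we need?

Cancel Friday's collection and budget for months of observation. An antibody that merely postpones paralysis would give exactly this picture. In neurotropic infections, virus can persist outside the brain, rebound two to three weeks after dosing, and kill even immunocompetent mice beyond two months. Findings are mixed across labs, so check whether your model behaves this way.

1. Keep imaging each mouse's inoculation site, spine and brain. Rising brain signal can precede illness by days.
2. Measure antibody half-life, then calculate the fraction remaining as 0.5^(days since dosing/half-life). Rebound is possible with a third to a half still present.
3. Compare final survival by dosing day, noting whether treatment preceded nervous system invasion. Expect earlier to be better, since evidence for the reverse is slight. Groups of six resolve only huge differences.
4. Add treated mice lacking adaptive immunity. Similar rebound timing in intact mice suggests failed host control.
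5. Compare an equally neutralizing, Fc-disabled antibody, because potency alone predicts survival poorly.
6. Test apparent cures by quantitative RT-PCR, since imaging misses low burdens.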